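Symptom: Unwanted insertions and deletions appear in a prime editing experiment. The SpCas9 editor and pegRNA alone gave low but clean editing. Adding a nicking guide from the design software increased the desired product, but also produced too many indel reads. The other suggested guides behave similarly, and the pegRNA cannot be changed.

Rescan the edited sequence, opposite the pegRNA protospacer strand, allowing NAG PAMs alongside NGG. Select guides whose PAM the edit creates or whose protospacer it changes, preferably near the PAM, regardless of nick spacing. These PE3b guides act mainly after editing, whereas ordinary guides permit simultaneous nicks and hence indels. Software restricted to NGG often finds none, yet weak NAG recognition can suffice. Evidence for NAG is limited, so sequence replicates and keep a guide only if it beats the pegRNA alone with acceptable indels. Otherwise, leave out the nick.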